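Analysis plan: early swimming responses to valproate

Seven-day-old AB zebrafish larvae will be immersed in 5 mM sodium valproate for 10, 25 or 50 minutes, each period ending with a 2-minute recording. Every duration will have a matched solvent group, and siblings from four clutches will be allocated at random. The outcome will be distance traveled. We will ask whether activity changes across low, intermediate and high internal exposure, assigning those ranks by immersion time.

Ranking by duration becomes misleading when an overnight soak is compared with a short one. In AB larvae of 6–7 days given this bath, whole-body valproate stands at a few percent of the bath level after an hour and drops by around two-thirds by hour 18. Because that outcome varies among laboratories, a design spanning those times would need its own measurements of level and effect at both.

Our longest immersion is 50 minutes. Between 5 and 60 minutes, longer soaks give higher levels in this strain at this age and dose. Whatever produces the later decline, all three groups lie on the rising portion.

We will therefore code exposure as an ordered factor. Distance will be modeled with treatment, duration and their interaction, with clutch as a blocking factor. The primary contrast will test for a trend in the valproate-minus-solvent difference across durations. Each difference will be reported with its 95% confidence interval, and the 10-, 25- and 50-minute groups will be designated low, intermediate and high as planned.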